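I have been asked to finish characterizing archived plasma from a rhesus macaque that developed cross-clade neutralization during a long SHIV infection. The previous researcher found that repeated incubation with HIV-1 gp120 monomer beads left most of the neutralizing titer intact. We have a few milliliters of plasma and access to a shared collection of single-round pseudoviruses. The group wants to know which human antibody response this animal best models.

The usual reading would be that this animal models an apex or other trimer-specific response, but that assumes gp120 would have removed any N332-supersite antibodies. In broad human plasma, that assumption can fail as often as half the time. Trimer preference or different glycans on recombinant protein might explain it, and either could apply to a macaque.

I therefore need a direct test. From the collection, I will take four or more neutralized strains, preferably of different subtypes, with their single and double supersite glycan knockouts. Double knockouts catch antibodies that can switch to a nearby glycan. I will titrate untreated plasma and divide each parent's ID50 by its mutant's. Repeated losses across strains will count as N332 dependence despite the adsorption.

I will also test apex positions 160, 166, 169 and 171, then compare sites by median loss and how many strains respond.

The human evidence is inconsistent and may not transfer to monkeys, so I will check whether the two assays agree here. The epitope stays provisional until antibodies are isolated.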